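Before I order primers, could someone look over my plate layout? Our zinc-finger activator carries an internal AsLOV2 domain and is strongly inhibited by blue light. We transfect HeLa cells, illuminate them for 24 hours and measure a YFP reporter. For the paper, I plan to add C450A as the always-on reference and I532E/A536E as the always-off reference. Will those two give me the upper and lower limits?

Don't count on either staying fixed. Over a day of illumination, I532E/A536E and the cysteine mutant C450V can still respond tenfold or more, and both can have reduced dark activity. C450A blocks the same step as C450V, so it offers no assurance. Order Q513L, in full-length phototropin numbering, as your dark-state reference. Experience varies across labs, so test every mutant beside the parent, both in darkness and under your 24-hour exposure. After subtracting autofluorescence, Q513L should give equal signals in both conditions, close to the unlit parent's.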